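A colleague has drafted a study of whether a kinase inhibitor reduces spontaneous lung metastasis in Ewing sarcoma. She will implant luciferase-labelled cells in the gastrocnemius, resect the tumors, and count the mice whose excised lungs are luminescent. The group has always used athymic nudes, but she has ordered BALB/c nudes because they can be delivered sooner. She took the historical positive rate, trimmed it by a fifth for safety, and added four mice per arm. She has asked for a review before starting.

Run as drafted, this study could report that the tumor barely spreads and the inhibitor makes no difference, and be wrong on both counts. Ewing cells that light up the lungs of athymic nudes can form much smaller deposits in BALB/c nudes, with no evident drop in the share of mice affected. She should plan for almost no luminescent lungs while provisionally assuming that 50–60% of controls have metastases.

The camera reports incidence multiplied by sensitivity. If every deposit is below its threshold, neither her discount nor her extra mice will help. The essential revision is to score and power the study on histology from the outset.

She should begin with about ten untreated BALB/c nudes, with athymic nudes alongside if possible, and remove all primaries at the same volume, for example 0.8–1 cm³. A later surgery date warns of smaller metastases, and waiting longer afterwards may not restore the signal.

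Every lung should be imaged and then fixed, however healthy it looks. On evenly spaced hematoxylin and eosin sections, she should record separately whether foci are present, how many there are and how large they are, settling doubtful ones with a human tumor marker. Negative lungs need additional levels, and any new foci call for denser sampling. The proportion of histology-positive lungs that were luminescent gives her imaging sensitivity.

With histological incidences a in controls and b under treatment, and m = (a+b)/2, the group size for 80% power at two-sided 5% significance is approximately:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

She needs about 23 evaluable mice per arm for 60% versus 20%, or 42 for 60% versus 30%.

These planning rates have a narrow basis, and findings elsewhere are mixed, so her pilot must test them. If she cannot do without imaging, she should wait for the athymic nudes.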